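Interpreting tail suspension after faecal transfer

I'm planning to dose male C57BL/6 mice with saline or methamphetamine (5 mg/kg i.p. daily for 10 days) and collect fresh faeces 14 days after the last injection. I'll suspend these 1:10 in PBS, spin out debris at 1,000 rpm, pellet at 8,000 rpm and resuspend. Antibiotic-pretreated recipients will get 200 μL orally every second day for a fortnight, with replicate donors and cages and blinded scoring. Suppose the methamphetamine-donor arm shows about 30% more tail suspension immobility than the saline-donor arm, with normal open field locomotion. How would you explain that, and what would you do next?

The recipients never receive methamphetamine, so the difference has to come from something in the transplant. Could that be leftover drug? A behaviourally active dose would have to persist in the donors and then survive your preparation. Methamphetamine's half-life in mice is roughly an hour, so 14 days allows hundreds of half-lives. It also leaves mainly in urine, and any soluble trace in faeces would mostly be discarded with the supernatant. Carryover cannot plausibly explain the result.

Both arms share the antibiotics and gavage stress, replicate donors and cages guard against one unusual community driving the effect, and normal locomotion argues against sedation or motor impairment. That points to a lasting change in the donors' microbes, whether caused by the drug itself or by its effects on feeding, stress and gut physiology. Plausible routes to behaviour include altered short-chain fatty acid or tryptophan metabolism, inflammation from a leakier gut, and vagal signalling.

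Next, I would sequence donor and recipient faeces to identify which differences transferred, and measure caecal metabolites, gut permeability and inflammatory markers, accounting for donor and cage in the analysis. Sucrose preference would show whether the phenotype extends to anhedonia. I would then test the strongest candidate by restoring a depleted organism or metabolite and seeing whether immobility returns to control levels.

The best explanation is that methamphetamine leaves an altered gut microbiota two weeks into withdrawal, and that transferring it is sufficient to increase passive stress coping, a depression-like behaviour, in antibiotic-treated mice.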